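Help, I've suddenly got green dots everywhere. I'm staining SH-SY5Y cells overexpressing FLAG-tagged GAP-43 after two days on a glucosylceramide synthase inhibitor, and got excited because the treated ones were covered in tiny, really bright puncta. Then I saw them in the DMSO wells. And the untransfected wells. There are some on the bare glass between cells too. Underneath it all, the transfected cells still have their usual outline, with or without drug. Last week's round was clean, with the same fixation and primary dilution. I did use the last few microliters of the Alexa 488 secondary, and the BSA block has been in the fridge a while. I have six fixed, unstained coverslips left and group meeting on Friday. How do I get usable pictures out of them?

Your best bet is aggregated secondary antibody from the bottom of that tube. Dots on bare glass and untransfected cells point to a reagent, and your GAP-43 staining sounds fine underneath. Precipitate or microbial growth in the old BSA comes second, and aggregated primary a distant third.

Make fresh BSA and pass it and your PBS through a 0.22 µm filter. Borrow a working secondary, spin both antibodies at about 15,000 g for 10 minutes at 4°C, and pipette from the top. Use the secondary at 1:500 to 1:1,000, wash four times for five minutes, and never let the coverslips dry.

Stain one coverslip first, keeping the other five in PBS in the fridge. Alongside it, run a blank coverslip with fresh block and secondary only. If both are clean, stain the rest. If only the full stain has dots on the glass, replace the primary. If both do, try another secondary and fresh mounting medium.

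For a Friday fallback, use last week's images or take confocal sections of the speckled set, avoiding the glass surface and labeling the dots as artifacts. Compare drug and DMSO at identical settings, exposing for the cell outline. So far, that outline suggests the inhibitor hasn't grossly changed GAP-43 localization.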